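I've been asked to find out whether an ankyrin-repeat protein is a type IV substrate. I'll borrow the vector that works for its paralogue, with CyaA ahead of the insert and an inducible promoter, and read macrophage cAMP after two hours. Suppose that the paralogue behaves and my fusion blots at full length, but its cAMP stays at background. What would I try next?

All I'd have tested is my protein with a large passenger in one position. Extra bulk can spoil one interaction while other checks look fine. I remember that the A2A adenosine receptor, given a big tag on its inner tail, still binds antagonist normally but needs far more agonist to signal, probably because the tag hinders its G protein. Tagging the other end preserves signalling.

My blot would be as falsely reassuring as that binding test. If CyaA disturbed recognition or folding, I could drop a real substrate, and repeats would only reproduce the error.

So I'd write "inconclusive" and move the reporter. C-terminal signals are the norm, yet some substrates only go through efficiently as candidate–CyaA, and even a paralogue can want the opposite arrangement. I may as well clone that now, keeping the promoter and backbone and removing the candidate's stop codon. I'll confirm expression, then compare both fusions in wild type and the secretion mutant, scoring each separately.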